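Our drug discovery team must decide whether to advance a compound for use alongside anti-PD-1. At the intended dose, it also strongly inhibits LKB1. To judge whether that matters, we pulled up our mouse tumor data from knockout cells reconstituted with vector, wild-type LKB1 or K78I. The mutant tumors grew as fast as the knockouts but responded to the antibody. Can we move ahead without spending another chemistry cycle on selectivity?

Most people would first treat K78I as a genetic stand-in for complete inhibition and conclude that the antibody works without LKB1 catalysis. Working out what the data constrain shows why that is unsafe.

Suppose that a phenotype appears once activity exceeds a threshold T, with wild-type activity set to one. An intact allele with activity a rescues when a is at least T. Rescue therefore puts an upper bound on T, while failure puts a lower bound on it. Kinase independence means T = 0, which only an allele with no activity can establish.

K78I reportedly supplies about 0.1. Its failure on growth places that threshold above roughly 0.1. Its ability to restore anti-PD-1 sensitivity and near-normal transcription places those thresholds anywhere from zero to roughly 0.1. A strong inhibitor could push activity below them. The decision thus needs a measurement at zero.

1. Build a panel of vector, wild type, K78I and inactive D194A with equal LKB1 protein levels.

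2. Measure phospho-SIK or phospho-AMPK in each, and in wild-type cells at the intended drug exposure. Use wild-type lysate diluted into knockout lysate to show that signals under a tenth of normal are visible.

3. Measure the antibody's benefit over control treatment in each line, then compute (mutant − vector)/(wild type − vector). Score growth separately. These fractions cannot be read as activity, because responses saturate.

4. If D194A fails to rescue, confirm its localization and partner binding. Rescue of the knockout by a constitutively active substrate would strengthen the catalytic explanation.

5. If K78I rescues and D194A does not, treat deep LKB1 inhibition as a liability and improve selectivity. If both rescue, the response is probably kinase-independent, although lost growth suppression remains a concern.

D194A is known to resemble the knockout in transcription, but the evidence for immunotherapy is indirect and the thresholds are untitrated. Step 3 should therefore come before the decision.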